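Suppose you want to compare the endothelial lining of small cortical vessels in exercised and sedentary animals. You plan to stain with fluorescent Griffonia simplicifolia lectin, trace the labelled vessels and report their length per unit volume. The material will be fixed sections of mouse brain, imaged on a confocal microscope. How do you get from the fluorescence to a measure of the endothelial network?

A lectin image arises when the lectin binds accessible sugars and carries its dye to them. The signal therefore depends on which cells make those sugars, whether the sugars survive preparation, and whether the buffer supports binding. It represents endothelium when those conditions are met on the vessel lining.

That reading can fail. In rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer, this lectin labels smooth muscle and leaves CD31-positive endothelium blank. Results differ between labs, so anyone using such a digest should check it with an anti-CD31 co-stain. The cause is unknown. It might be a species difference, or proteases or EDTA might interfere with binding.

Your material is sectioned mouse brain. If species is responsible, you have the species in which the lectin is an established endothelial marker. If the preparation is responsible, your tissue never goes through that dissociation and staining procedure. The usual reading holds either way, and the measurement follows from it.

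1. Take matched cortical regions from each animal, since vessel density varies with location.
2. Stain both groups together with your standard section protocol. Include a section without lectin to establish the background.
3. Collect image stacks at identical settings, so that equally stained vessels are equally likely to be detected.
4. Outline the continuous labelled tubes. Exclude isolated branched cells, because microglia can also bind the lectin.
5. Reduce each tube to its centre line and add up the lengths, so that a wider vessel does not count as a longer one.
6. Calculate length density as total centre-line length divided by the volume imaged.
7. Average the fields within each mouse, and compare the groups using one value per animal.

Go ahead with the lectin, and report the labelled tubes as the endothelial network.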